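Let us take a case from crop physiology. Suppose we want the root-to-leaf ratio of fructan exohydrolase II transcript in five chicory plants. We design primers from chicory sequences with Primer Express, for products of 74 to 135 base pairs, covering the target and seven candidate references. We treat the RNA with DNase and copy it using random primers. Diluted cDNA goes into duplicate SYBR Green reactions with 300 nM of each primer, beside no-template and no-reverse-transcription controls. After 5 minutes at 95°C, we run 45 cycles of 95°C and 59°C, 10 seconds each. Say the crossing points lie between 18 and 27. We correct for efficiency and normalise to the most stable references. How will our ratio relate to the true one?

Let's follow one transcript through. While its tissue is alive, its abundance can respond to cutting or chilling, but substantial induction of this gene should take hours or longer. With ordinary prompt freezing, we capture the level it had in the plant. It is then copied into cDNA alongside the reference transcripts, so shared losses divide out.

Now our molecule is in the cycler, with only 10 seconds at 59°C to find a primer and be copied. Is that enough? At 300 nM, primers bind within seconds, and the polymerase works at that temperature and during the ramp upward. For 74 to 135 base pairs that should suffice, and a modest shortfall appears in the efficiency we correct for.

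Meanwhile, the primers could be copying each other, and SYBR Green would report that too. To distort our ratio, those products would have to supply a sizeable share of the signal at cycles 18 to 27. Dimers from designed primers usually emerge in the mid-thirties or later, and a gap of seven cycles means roughly one percent. Whatever accumulates by cycle 45 cannot alter an earlier crossing point. Our no-template wells check this, and a melt curve would check for off-target products arising from the cDNA.

So we expect our ratio to track the true root-to-leaf ratio, measured against the stable references, within a few tens of percent as a rough estimate and with no particular bias in either direction. A severalfold difference can be taken as real.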